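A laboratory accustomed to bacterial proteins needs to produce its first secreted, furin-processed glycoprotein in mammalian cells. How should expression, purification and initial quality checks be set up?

I would use transient expression in suspension HEK293 cells, such as Expi293F, and purify from the medium by a His tag. Without a shaking CO2 incubator, adherent HEK293T cells are fine for a pilot.

1. Use a CMV vector with a Kozak sequence, signal peptide and the native furin site. Put the tag on a part retained after processing, usually the C terminus.
2. Transfect 30 mL cultures with about 1 µg/mL of low-endotoxin DNA, shaking at 37 °C in 8% CO2. Compare cultures with and without 10 to 20% furin plasmid, because overexpression often saturates the endogenous enzyme. Include an empty-vector control.
3. Harvest after four or five days, with viability above about 70%, then centrifuge and filter.
4. Capture on a resin that tolerates medium, such as Ni Sepharose excel, or exchange the buffer first, since medium can strip nickel. Wash with 10 to 20 mM imidazole, elute with 300 to 500 mM, and finish with size exclusion.
5. Run reducing and nonreducing gels to check cleavage and disulfide linkage, then test activity. Broad, heavy bands are normal, and PNGase F should sharpen them. A downward shift on reduction does not by itself prove cleavage, so blot for the smaller chain, using its tag or a specific antibody. Signal remaining in the large reduced band indicates uncleaved precursor.

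If yield is poor, blot both cells and medium. Protein trapped in cells calls for another signal peptide or revised construct boundaries. Keep the cultures away from bacterial work, and test for mycoplasma.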